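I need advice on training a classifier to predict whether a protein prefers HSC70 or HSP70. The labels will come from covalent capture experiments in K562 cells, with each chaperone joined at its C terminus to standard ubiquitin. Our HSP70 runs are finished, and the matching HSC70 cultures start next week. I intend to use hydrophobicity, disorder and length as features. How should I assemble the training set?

Ordinarily you would label proteins by which bait captured them, but your labels could simply record a failed construct. Wild-type ubiquitin can leave HSC70 nearly hitless while HSP70 performs normally, probably through degradation driven by lysine 48 chains. Shared clients would then be labeled HSP70-specific.

Postpone next week's cultures, install K48R ubiquitin in both baits, and redo HSP70 too. This behavior is documented in only one cell line, so verify that each new bait retrieves known co-chaperones in yours. Then train on partners that recur across independent K48R experiments.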